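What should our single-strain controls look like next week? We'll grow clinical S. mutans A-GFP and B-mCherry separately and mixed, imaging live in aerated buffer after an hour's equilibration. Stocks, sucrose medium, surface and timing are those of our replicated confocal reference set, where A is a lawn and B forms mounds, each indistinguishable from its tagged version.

Poor fluorescence from oxygen shortage is the usual worry, but your aerated hour allows the proteins to mature.

One fixed reporter per isolate also catches my eye, since a tag's influence can then masquerade as an isolate's character. An mCherry construct can, for reasons unknown, aggregate one S. mutans isolate and not another. That is why untested isolates should be imaged with both reporters, however well their growth and biomass match.

For your mounds to be that artifact, though, B-mCherry would have to differ from untagged B. Your reference set shows that both tagged strains match their parents under these very conditions.

Expect a green lawn from A and red mounds from B. Keep your existing pair, mix 1:1 at the same total inoculum as the controls, and compare each color with its own single-strain biofilm.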